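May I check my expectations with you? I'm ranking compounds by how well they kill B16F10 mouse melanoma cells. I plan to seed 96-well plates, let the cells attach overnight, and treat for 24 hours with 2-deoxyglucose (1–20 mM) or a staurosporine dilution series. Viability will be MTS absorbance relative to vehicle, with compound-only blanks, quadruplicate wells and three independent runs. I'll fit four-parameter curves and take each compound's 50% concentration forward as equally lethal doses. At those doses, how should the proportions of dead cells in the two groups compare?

They probably won't match. I'd expect substantially more dead cells with staurosporine, while most cells at the 2-deoxyglucose midpoint may still be alive.

MTS reports the total reducing activity in a well, which depends on both the number of living cells and how much NADH and NADPH each supplies. Could a drug halve that without killing? It would have to slow metabolism or division considerably, and 2-deoxyglucose does both. It competes with glucose and inhibits glycolysis at the millimolar concentrations you're using, to a degree that depends on the glucose in your medium. B16F10 cells also double in roughly a day or less, so complete arrest alone could leave about half as many cells as in the vehicle wells. Together, these effects could account for your entire 50% drop, and cells with glutamine and working mitochondria can often survive a day of glycolytic inhibition.

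Staurosporine also slows division, so its midpoint needn't mean exactly half dead either. However, it readily triggers apoptosis within 24 hours, so more of its signal loss should reflect killing. The error therefore differs between the compounds and won't cancel. Your blanks correct for direct reactions with the reagent, and replication will improve precision, but neither separates quiet cells from dead ones.

I'd run the same dose series with a direct death readout, such as Hoechst and propidium iodide imaging without washing, or annexin V and a viability dye by flow cytometry with the floating cells included. Count cells at the time of dosing too, so that you can distinguish arrest from loss. Then choose matched doses from the dead-cell fractions, allowing that 2-deoxyglucose may never reach 50% killing by 20 mM. The MTS values can still be reported as concentrations that halve metabolic signal.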